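A gene's upstream and downstream regions can fail to drive expression in its own tissue once its introns are removed. In C. elegans, the glb-12 flanks drive somatic gonad expression from extrachromosomal arrays only when native introns are also present. Surprisingly, the introns need not be inside the construct: co-injecting them as separate PCR fragments gives usable expression. The usual design, which places a sensor, cDNA or recoded gene between the flanks, discards them. You then risk marker-positive lines with no signal in the target tissue, or a failed rescue wrongly blamed on the protein.

1. Look at which reporter established the pattern you want. If it contained the whole genomic gene and your construct keeps only the flanks, do not assume that the pattern will carry over. Whether synthetic introns can stand in for native ones is uncertain, so check constructs containing those too.

2. Amplify the native introns from genomic DNA as short PCR products. Start with all of them unless you know which matter. For the gene above, three products suffice, covering intron 1, introns 2 and 3 together, and intron 4.

3. Co-inject the fragments at 2–6 ng/µL with every construct that uses those flanks and lacks the native introns. With three products, 2 ng/µL each is a reasonable starting point that keeps both the individual and total concentrations in that range. Supply the construct as a linear PCR product, at 50 ng/µL for a sensor or 25 ng/µL for a rescue or enzyme construct. Co-injection gives working lines for all three kinds without recloning, although it is not known to be better than building the introns in.

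4. Before collecting data, inject your construct with and without the fragments, keeping total DNA equal. Score the target tissue itself in about ten animals from each of three lines per mix.

One possible explanation is that the introns carry enhancers, which end up near the promoter when injected DNA joins into an array. Alternatively, differences in array copy number or composition could make weak expression visible. The requirement and the remedy are known for this one gene and tissue. For others, run the comparison before trusting the flanks, with intron fragments as the first remedy to try.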